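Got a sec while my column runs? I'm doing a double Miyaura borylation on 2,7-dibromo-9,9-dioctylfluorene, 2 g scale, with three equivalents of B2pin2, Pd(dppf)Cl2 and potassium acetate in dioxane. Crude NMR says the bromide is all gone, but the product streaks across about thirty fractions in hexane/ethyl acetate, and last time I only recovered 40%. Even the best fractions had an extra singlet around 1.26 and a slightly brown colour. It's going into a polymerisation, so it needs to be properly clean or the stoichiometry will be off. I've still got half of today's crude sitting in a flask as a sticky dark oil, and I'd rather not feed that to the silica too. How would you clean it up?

Skip the column and crystallise it from alcohol. Pinacol boronates streak and hydrolyse on silica, and the 1.26 singlet is almost certainly leftover B2pin2 (your product's methyls come near 1.39 in CDCl3). The brown is probably palladium residue.

Dissolve the oil in about 30 mL of dichloromethane, wash with water if you haven't already, and dry it. Stir with activated charcoal for 30 minutes, then pull it quickly through Celite over 1 to 2 cm of silica, rinsing well. Strip it thoroughly, since residual dioxane keeps it oily.

Add 15 to 20 mL of methanol, sonicate or scratch until it solidifies, then chill, filter and wash with cold methanol. The B2pin2 stays in the liquor. Recrystallise from hot ethanol or isopropanol, adding a little toluene if needed. If it oils out, rewarm, add more solvent and cool slowly with a seed from your best fractions. Half the batch can give about 1.2 g at most.

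Flush today's column now with more ethyl acetate, pool everything containing product and give it the same methanol treatment. If anything still needs chromatography, use a short column of boric acid treated silica.

For polymerisation, recrystallise until it is white, melts sharply around 130 °C and shows no B2pin2 or stray aromatic signals from monoboronate, which caps chains. Dry to constant weight under vacuum. Next time, 2.3 to 2.5 equivalents of B2pin2 will leave less to remove.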